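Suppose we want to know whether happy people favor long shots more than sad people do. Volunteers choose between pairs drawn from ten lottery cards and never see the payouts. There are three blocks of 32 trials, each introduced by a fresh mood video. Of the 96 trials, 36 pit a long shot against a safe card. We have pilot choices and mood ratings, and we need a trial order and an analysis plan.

Two of the three blocks follow a repeated induction. Such repeats can shift ratings as strongly as before while the effect on choices falls steeply, so a trial's value depends on its position.

Let d be the initial group difference in long-shot choice proportions, and let each block retain a fraction λ of the preceding block's effect. Block b then carries d × λ^(b−1). If it holds a share w_b of the critical trials, averaging gives dR, where R = Σ w_b × λ^(b−1).

Sample size varies inversely with the squared effect, and hence roughly as 1/R². Assuming λ = 0.45, twelve critical trials per block give R = (1 + 0.45 + 0.2025)/3 ≈ 0.55, which about triples the sample. Assuming 0.7 gives 0.73, which nearly doubles it. By contrast, 32 in the first block and four opening the second give R ≈ 0.94 even at λ = 0.45. Most of the gain therefore comes from filling the first block with critical trials, admitting only indispensable fillers.

Next, decide whether the overflow helps. A person's observed proportion over n critical trials has variance of about τ² + p(1−p)/n, where p is the average proportion and τ² is the within-group variance of true proportions. Estimate both from the pilot, and choose the schedule maximizing the signal-to-noise ratio R/√(τ² + p(1−p)/n).

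Preregister the first-block contrast. If critical trials span blocks, counterbalance items across them and fit a mixed-effects logistic regression with group, block and their interaction. Code the first block as zero so that the group coefficient estimates the initial effect. In a computational model, multiply the mood term by λ^(b−1) and compare the fit against λ = 1.

These λ values rest on little evidence. Plot the pilot's choice differences across and within blocks, and spread the trials if the effect holds steady.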